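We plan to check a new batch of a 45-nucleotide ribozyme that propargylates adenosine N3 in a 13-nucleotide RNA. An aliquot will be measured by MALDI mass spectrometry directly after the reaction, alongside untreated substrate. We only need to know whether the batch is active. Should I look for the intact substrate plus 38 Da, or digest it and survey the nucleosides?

You might fear interference from the ribozyme, but at over three times the substrate's length it has an easily distinguished mass.

A subtler question is whether a fragile product meets anything that could change it before detection, since handling can create forms that the reaction never made. N3-propargyladenosine is such a product. During denaturing gel purification it goes from +38 to +28 Da, probably because its ring opens and then loses a formyl group. Your aliquot, however, goes straight from the reaction to the instrument, and at that stage the adduct still has the mass of a simple addition.

Take the intact measurement. Add 38.02 Da to the mass of the untreated substrate, and read a peak there as evidence of an active batch.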